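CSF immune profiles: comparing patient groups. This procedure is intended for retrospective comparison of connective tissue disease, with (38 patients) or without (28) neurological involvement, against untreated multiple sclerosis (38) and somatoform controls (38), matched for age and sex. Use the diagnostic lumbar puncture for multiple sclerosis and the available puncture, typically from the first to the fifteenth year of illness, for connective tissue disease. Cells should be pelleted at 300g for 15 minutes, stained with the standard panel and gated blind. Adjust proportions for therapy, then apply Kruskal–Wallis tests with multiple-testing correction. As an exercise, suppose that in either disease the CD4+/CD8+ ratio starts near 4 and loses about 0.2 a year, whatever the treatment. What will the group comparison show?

Your groups are sampled at different points on the same declining curve, so the question is how that gap compares with the scatter. A diagnostic multiple sclerosis puncture, perhaps within two years of onset, gives a ratio of about 3.6 to 4. Connective tissue disease punctures range from 3.8 at year one to 1.0 at year fifteen, centring on about 2.4 if they are evenly spread.

That is a gap of roughly 1.4. Assuming a between-patient standard deviation of 1 to 1.5, the standard error for groups of 28 to 38 is roughly 0.3. A difference of four to five standard errors should usually survive multiple-testing correction. It would become marginal only if most connective tissue disease punctures fell within the first few years.

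Your safeguards won't remove it. Patients of the same age can have very different disease durations, and the decline is independent of treatment. Because therapy tracks diagnosis and duration, adjusting for it may absorb some of the gap, but not reliably.

You will most likely see a significantly lower CD4+/CD8+ ratio in both connective tissue disease groups than in multiple sclerosis, which will look disease-specific although the trajectories are identical. The two connective tissue groups should resemble each other if their durations do, and your assumption doesn't specify where the controls fall. Record time from onset to puncture, include it as a covariate, and compare patients with overlapping durations, mainly the early cases. The disease difference should then disappear.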